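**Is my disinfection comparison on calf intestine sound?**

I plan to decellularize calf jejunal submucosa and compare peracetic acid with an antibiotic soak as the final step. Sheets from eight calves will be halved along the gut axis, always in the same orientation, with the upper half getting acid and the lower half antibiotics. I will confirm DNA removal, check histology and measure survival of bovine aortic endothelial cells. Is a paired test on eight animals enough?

Put both disinfectants on both halves of every sheet before worrying about sample size. At present, acid versus antibiotics is also upper versus lower, and no test can untangle those, with eight calves or eighty.

There is a concrete reason to care. In decellularized pig jejunum, the submucosa has neighboring smooth and wrinkled regions, and human umbilical vein endothelial cells can fare much better on the smooth one. The difference can be large enough to make an inferior treatment look best. DNA testing and histology can miss it entirely. Whether calf tissue and bovine cells behave that way is an open question, so I would neither throw out wrinkled areas nor adjust your numbers using pig data.

Photograph each sheet and note where every piece comes from. If you see distinct textures, divide along their border, and otherwise use upper and lower as your positions. Randomize pieces to the two disinfectants within each calf and position. Read viability at seven days, and calculate each calf's treatment difference separately for each position. Run your paired analysis on those differences, and redo any batches already processed under the old layout.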